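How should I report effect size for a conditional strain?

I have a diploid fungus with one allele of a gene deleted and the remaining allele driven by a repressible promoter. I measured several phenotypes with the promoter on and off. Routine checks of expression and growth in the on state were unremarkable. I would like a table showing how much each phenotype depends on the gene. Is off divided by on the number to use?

Best answer: Your table needs three ratios per phenotype, and two require wild-type measurements.

Off divided by on describes the gene's contribution only if the on state behaves like wild type. Yet that state has a single allele under foreign control, which can make it a partial loss-of-function mutant that passes both of your checks. Whatever function was lost during construction is invisible to your ratio.

Start by returning the gene, with its own promoter and terminator, to the conditional strain. In a yeast, try roughly 1 kb on either side of the coding region. Then measure every phenotype in this add-back, the conditional strain and the wild-type parent in the same sessions, with and without repressor. For an essential gene, titrate until expression falls but growth is mostly preserved.

Write W for wild type, U for on and R for off. Should the repressor alter wild type, divide R by that fold change. Your columns are U/W for the baseline, R/U for repression and R/W for the total, which equals the first two multiplied together.

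The baseline column decides how to read each row. Where its confidence interval across independent cultures leaves no room for a meaningful shift from 1, off divided by on is adequate. Where the baseline is shifted and the add-back repairs it, the gene influences that trait even if switching it off does little more. Where repair fails, investigate a stray mutation, the conditional construct and the add-back itself. A normal baseline for one trait does not clear the others.

Verify the pattern with a second transformant, and consider challenging untreated cells with heat or a cell wall stressor to uncover hidden impairment. The heterozygous deletion will help separate copy number from regulation. Finally, avoid labeling the total as the null phenotype, since a true null could be more severe.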